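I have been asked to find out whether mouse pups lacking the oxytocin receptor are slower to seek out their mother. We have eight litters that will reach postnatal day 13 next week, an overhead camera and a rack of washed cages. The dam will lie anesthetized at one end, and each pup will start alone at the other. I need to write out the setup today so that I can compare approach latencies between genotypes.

A latency comes about when a pup first moves off and then finds its mother. On entirely clean bedding, most pups this age may freeze despite her scent, probably because the surroundings are unfamiliar. Both genotypes would then sit at the cutoff, or a more fearful genotype would look less attached.

So I need the floor to smell of home. I will reserve soiled bedding from each litter's own cage and mix 30 cc with 100 cc of clean corncob per trial, spreading it evenly so that no patch competes with the dam. Each pup gets five minutes, with the dam and waiting pups kept warm. Between pups, I will clean and dry the cage and lay a new portion of that mixture.

The ratio is only a starting point with little evidence behind it, so I will first check that most untreated wild-type pups from several litters reach the dam. If they freeze, I will revisit the bedding before adding time. I will also score immobility separately, keep nonarrivals as censored observations and account for litter.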